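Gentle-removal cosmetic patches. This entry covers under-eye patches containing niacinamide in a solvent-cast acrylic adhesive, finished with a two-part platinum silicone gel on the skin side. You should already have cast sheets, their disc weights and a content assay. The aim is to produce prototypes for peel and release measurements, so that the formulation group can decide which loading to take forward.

1. Always cure the gel on the fully dried acrylic itself. Precured gel bonds poorly when laminated and may remain on the face, probably because only the liquid wets and anchors well.
2. Before coating, confirm a uniform sheet with less than 1% solvent, since curing depends on both. Try drying for an hour at 80 °C.
3. Fix the cooled sheet face up on paper to keep it flat.
4. Blend the parts 1:1, remove bubbles, and spread within 30 minutes at 25 °C, before the mix thickens.
5. Lay down 15–20 mg/cm² with a blade wider than the sheet, because coats near 10 mg/cm² can separate. Calibrate by dividing added disc mass by area.
6. Cure at 80 °C for 20 minutes, then protect the surface with low-density polyethylene and cut.
7. Peel a sample from a test plate. Residue calls for checking dryness, coat weight and cure.
8. Repeat the content assay and measure release before making a batch, because these settings are unproven for niacinamide.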